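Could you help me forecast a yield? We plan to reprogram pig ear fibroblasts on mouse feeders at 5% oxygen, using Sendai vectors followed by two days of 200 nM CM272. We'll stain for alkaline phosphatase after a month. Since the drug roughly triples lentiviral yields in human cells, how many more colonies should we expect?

You're borrowing a gain from a stably integrated vector for one that survives by replicating. Such a vector is vulnerable to any treatment that alerts its host, and if it is cleared, there is no yield to multiply.

In human fibroblasts, CM272 induces interferon response genes, which probably explains why adding it after Sendai can abolish colonies. I can only suspect the same in pig cells, but your forecast should include zero.

Size production from drug-free wells alone, since more treated wells are unlikely to help. Confine the combination to three wells beside three vehicle controls. Measure OAS1, MX1 and MX2 after treatment, and follow vector RNA and viability through the first week. Falling RNA in healthy cells would suggest antiviral restriction. If you want to keep CM272, try episomal plasmids, with which it helps human cells.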